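A hurried reader sees a slow band of guanine-rich DNA on a gel and declares that several strands have joined. Yet a lone strand, folded with certain loops, can lag equally, and it takes spectroscopy or dilution to decide.

Even mass spectrometry can be fooled. Variants of the pond toxin microcystin that lack different methyl groups can weigh the same and leave a column together, swelling one variant's total. Each method merges whatever it cannot separate.

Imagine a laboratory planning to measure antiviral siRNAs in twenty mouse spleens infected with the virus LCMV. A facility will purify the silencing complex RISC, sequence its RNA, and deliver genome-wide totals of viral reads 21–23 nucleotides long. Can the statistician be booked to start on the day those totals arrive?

Those totals also sort by one property, and will absorb anything sharing it. The counterparts of the hidden variants are abundant fragments from LCMV's 5′ ends, which apparently arise largely without the siRNA-making enzyme Dicer. They accompany RISC through purification and overflow their 20-nucleotide peak, making siRNAs look more plentiful.

No second instrument is needed, because the fragments begin with a G that the genome doesn't encode. Schedule an alignment step first, using reads of 18–32 nucleotides. Permit three unmatched, or soft-clipped, end bases and count them towards length. List terminal reads with the extra G separately, retaining other terminal reads, which include many likely siRNAs. Book the statistician for when both tallies are ready.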